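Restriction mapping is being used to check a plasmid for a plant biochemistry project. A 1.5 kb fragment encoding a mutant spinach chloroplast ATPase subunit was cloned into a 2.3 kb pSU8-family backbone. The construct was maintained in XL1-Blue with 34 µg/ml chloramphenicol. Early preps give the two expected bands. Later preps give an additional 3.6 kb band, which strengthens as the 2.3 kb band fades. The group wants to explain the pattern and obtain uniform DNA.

Start with the lengths. A plasmid cut only once would run at 3.8 kb, so first exclude incomplete digestion. If the pattern persists with an unchanged insert, some backbones have gained 3.6 − 2.3 = 1.3 kb. This matches IS10, supplied by the host's Tn10:

Observed size = designed size + 1.3 kb.

Next, ask how a rare insertion becomes a strong band. A miniprep pools plasmids from competing cells. If altered cells multiply w times as much as the others per passage, their ratio to the others after n passages is approximately:

R(n) = R(0) × wⁿ.

IS10 landing between the cat promoter and coding sequence probably raises resistance through its outward-facing promoters. In cells struggling with an insert, routine chloramphenicol doses can then push w above one. Adding more antibiotic to protect the plasmid should only speed the takeover.

The procedure follows from these terms.

1. Reduce w, since its effect compounds. Select at about 10 µg/ml in agar and broth from transformation onwards, increasing this only enough to suppress untransformed cells.
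2. Reduce n by harvesting after few passages.
3. Minimise R(0) by restarting from an unaffected clone, and save its DNA. A verified IS10-free host also removes the source of new insertions.
4. Monitor R by sizing both fragments, using enzymes that leave IS10 uncut. Two backbone bands indicate a mixture.
5. Establish the cause by PCR across the cat promoter and sequencing. Expect IS10 roughly 50 bp before the start codon, with a 9 bp target duplication.
6. Test the dose by passaging at 10 and 40 µg/ml for six days, diluting 1:1000 daily. Run daily preps beside the starting DNA and a stable control.

The burden and raised expression are inferred, and extending the explanation to this plant protein is an extrapolation, so the last two steps are needed.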